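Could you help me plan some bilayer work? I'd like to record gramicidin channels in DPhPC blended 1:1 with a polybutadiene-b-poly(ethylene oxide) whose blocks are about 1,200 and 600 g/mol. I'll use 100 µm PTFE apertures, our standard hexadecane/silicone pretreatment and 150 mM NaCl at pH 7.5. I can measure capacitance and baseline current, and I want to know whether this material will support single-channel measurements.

Compare two pretreatments before you judge the material. With a shorter version of your copolymer, about 650 and 350 g/mol, the 1:1 hybrid leaks on hexadecane/silicone but seals on 4% hexadecane alone. Pure DPhPC tolerates both, so your lipid experience gives no warning. Whether your longer chains behave likewise is unsettled.

1. Start with chambers and films free of silicone residue.
2. Treat several films with one drop of 4% v/v hexadecane in pentane. Treat several others with 1:1 hexadecane/silicone at 2% v/v in pentane.
3. Let each dry for about two minutes, then form bilayers from 5 mg/mL blend in pentane.
4. Measure leak before adding gramicidin. Below 0.1 nS is a general target, and such small channels need an especially quiet baseline. Use capacitance to reject oil plugs.

If hexadecane alone leaks, repeat with a new film and cleaned chamber, alongside a DPhPC control. If both treatments seal, use either. If only the mixture leaks, you haven't shown that silicone is the cause, but you should drop the mixture and record with 4% hexadecane.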